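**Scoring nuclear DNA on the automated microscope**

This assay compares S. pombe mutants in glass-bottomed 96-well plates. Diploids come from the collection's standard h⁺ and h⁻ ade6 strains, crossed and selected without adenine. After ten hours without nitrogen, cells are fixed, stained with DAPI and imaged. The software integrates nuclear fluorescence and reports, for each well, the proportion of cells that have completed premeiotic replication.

Adenine selection leaves mat1 unstabilized. Some cells will express one mating type and look replication-defective, while others mate and add overly bright nuclei. DAPI images cannot distinguish the former from arrested mutants.

1. Remake each mutant in mat1-P H1Δ17 and mat1-M H1Δ17 parents, because these cannot switch.
2. Mark the two loci with linked natMX and hphMX, respectively, so each is selectable.
3. Cross and plate on both drugs, which demands both alleles.
4. Grow cultures for imaging from fresh colonies, since overgrowth permits early meiosis.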